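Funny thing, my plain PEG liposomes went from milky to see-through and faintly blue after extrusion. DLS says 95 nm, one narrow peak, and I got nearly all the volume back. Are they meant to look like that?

Yes, that's just how they should look. The milky starting suspension contains large, multilayered vesicles that scatter light strongly. Once you bring them down to around 100 nm, they scatter much less, and they scatter blue light more than red, so the sample turns translucent with a bluish sheen. It may look slightly yellow or orange with a light directly behind it, for the same reason.

A single narrow peak at 95 nm with nearly all the volume recovered is a good extrusion, and the clearing is no reason to think you've lost lipid. Keep them at 4 °C, don't freeze them, and carry on. Note the size and PDI as a baseline, and repeat the DLS if they later turn cloudy or develop a sediment.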